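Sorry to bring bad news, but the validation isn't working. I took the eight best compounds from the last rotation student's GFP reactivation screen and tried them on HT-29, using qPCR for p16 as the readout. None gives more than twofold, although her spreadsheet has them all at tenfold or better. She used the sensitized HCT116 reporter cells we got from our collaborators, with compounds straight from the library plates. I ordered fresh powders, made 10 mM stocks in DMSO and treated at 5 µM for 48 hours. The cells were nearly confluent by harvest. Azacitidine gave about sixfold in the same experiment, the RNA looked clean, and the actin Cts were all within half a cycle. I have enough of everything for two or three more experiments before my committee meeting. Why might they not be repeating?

Most likely your validation is a much harder test than her screen. You changed the gene and moved to unsensitized cells, and 48 hours approaching confluence allows little replication-dependent demethylation. Even azacitidine managed only sixfold. Alternatively, the hits reflect compound fluorescence or impurities in the library stocks.

Ask how her cells were sensitized. If they carry truncated DNMT1, some hits may be EZH2, EED or class I HDAC inhibitors, which can activate still-methylated genes there but do little alone with DNMT1 intact.

First, compare fresh powders with library aliquots in her reporter cells at her dose and timing, measuring GFP fluorescence, transcript and promoter methylation. Activity only from library stocks implicates the material, while fluorescence without transcript suggests an artifact. Transcript without demethylation suggests a chromatin effect that may not transfer to HT-29.

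Then test survivors in sparsely seeded HT-29 at 1, 5 and 15 µM for five days, redosing daily alongside decitabine. If they work only in sensitized cells, that is still a useful result for your committee.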